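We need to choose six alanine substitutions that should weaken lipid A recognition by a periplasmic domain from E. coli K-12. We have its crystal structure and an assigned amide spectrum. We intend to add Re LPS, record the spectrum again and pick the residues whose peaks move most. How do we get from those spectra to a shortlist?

In fast exchange, each peak averages the free and bound states, so Δδ = Δδmax × bound fraction. Mass action then gives Δδ = Δδmax × [L]/(Kd + [L]). Only free, accessible LPS counts towards [L], so poorly soluble Re LPS can leave real contacts unmoved, even in detergent.

Therefore use smooth LPS, whose O-antigen aids dispersal. Titrate from 0.1 to about 0.8 mg/mL, expecting small, unsaturated shifts, and mutate where they cluster. Support comes from one transport system, so check intensities at each addition. Domain-wide fading, possible at 0.2–0.5 mg/mL, suggests micelle binding and cannot rank residues.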